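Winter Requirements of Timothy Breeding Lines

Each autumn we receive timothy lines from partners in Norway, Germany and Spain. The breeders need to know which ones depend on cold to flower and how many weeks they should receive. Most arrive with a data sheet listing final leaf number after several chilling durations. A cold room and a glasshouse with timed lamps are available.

1. Treat unchanged leaf numbers as inconclusive. Cold can bring timothy heading forward by weeks, or be indispensable, while scarcely altering the count.
2. Chill vegetative plants in short days at 4–6 °C for 0, 2, 10, 12 and 15 weeks. Stagger the starts so that all share the same conditions afterwards.
3. Transfer them together to 15–20 °C and 16 h days. At 20 h northern lines can bypass their cold requirement, while at 12 h even chilled plants may never flower.
4. Log heading for about 100 days. List plants that never head, since they reveal a requirement.
5. Score tillers as vegetative, elongating or generative, dissecting doubtful tips, because a stem with nodes can carry a vegetative apex. Calculate generative percentages separately for main and side tillers, as main tillers saturate sooner.
6. Report each line, with photoperiod, as cold-requiring (heads only after chilling), facultative (chilling advances or increases heading) or unresponsive (heads equally either way). Recommend the duration beyond which heading date and generative percentages stop improving.
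7. Include known northern and southern checks and repeat the run, because supporting evidence is limited and runs can disagree.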